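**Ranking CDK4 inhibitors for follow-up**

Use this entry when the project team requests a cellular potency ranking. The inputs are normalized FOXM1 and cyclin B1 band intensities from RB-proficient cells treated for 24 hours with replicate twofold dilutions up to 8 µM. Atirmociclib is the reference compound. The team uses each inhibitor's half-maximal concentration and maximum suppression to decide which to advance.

1. Mark doses that could reach CDK1 or CDK2, using each compound's full Ki panel and IC50 = Ki × (1 + [ATP]/Km). Serum binding makes this approximate, but atirmociclib's selectivity may run out at a few micromolar.

2. Plot each protein before fitting, allowing for a trough and partial rebound. Both markers fall in G1 but can return if additional kinase inhibition holds cells in G2/M. A standard sigmoid averages that rise into its plateau, understating suppression and distorting the ranking.

3. Measure DNA content, phospho-RB and growth at the same doses. G1 accumulation with low phospho-RB supports CDK4 action. Rebound with G2/M accumulation and blocked growth suggests other targets, whereas regrowth suggests escape or lost exposure.

4. Test RB-deficient cells and a more selective comparator, because substantial activity without RB cannot be assigned to CDK4 alone.

5. Rank compounds over their supported on-target ranges, and report any rebound separately. Its mechanism is inferred from correlation, and its onset must be checked for each protein, line and exposure time.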